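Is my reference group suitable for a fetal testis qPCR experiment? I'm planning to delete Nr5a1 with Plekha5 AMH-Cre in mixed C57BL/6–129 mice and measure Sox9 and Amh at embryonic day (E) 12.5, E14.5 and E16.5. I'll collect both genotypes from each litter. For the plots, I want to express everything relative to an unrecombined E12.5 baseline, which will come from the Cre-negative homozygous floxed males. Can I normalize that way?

Yes, you can. Your baseline embryos have no Cre, so their floxed alleles remain unrecombined whenever the driver turns on in their siblings.

People run into trouble when they use Cre-positive E12.5 testes as the "before" sample. With this transgene on your background, ROSA26-YFP marks essentially the entire Sertoli population by E12.5, sooner than expected, even though NR5A1 protein is still detectable and only disappears at E13.5. Seeing the protein can persuade someone that Cre hasn't started. The timing isn't consistent across labs, so anyone relying on Cre-positive embryos for that purpose should check reporter labeling in their own mice and follow protein loss separately.

Your reference doesn't depend on any of those dates, and you don't need to hunt for an earlier stage. Genotype the embryos as usual, normalize to stable reference genes, and use the Cre-negative E12.5 group as the calibrator. To assess the knockout's effect, compare mutants with Cre-negative littermates of the same age, since expression also changes during normal development. Go ahead with the baseline you've chosen.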